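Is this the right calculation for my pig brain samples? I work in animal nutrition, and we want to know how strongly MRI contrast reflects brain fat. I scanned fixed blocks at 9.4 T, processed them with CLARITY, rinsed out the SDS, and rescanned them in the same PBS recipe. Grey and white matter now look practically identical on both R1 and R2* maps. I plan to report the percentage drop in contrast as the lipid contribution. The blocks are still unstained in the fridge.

**Best answer:** That percentage will probably be too high. Compare the outlines of a block in your two scans. CLARITY samples can grow by up to about 45% in each direction, roughly tripling in volume, and a PBS rinse does not fully reverse this. You have both extracted fat and watered down the rest, and your calculation assigns both effects to fat.

The most useful thing you can do is image those same blocks after shrinking them.

1. Keep your existing datasets, and measure the grey and white matter volumes in each.
2. Transfer the blocks to 47.5% 2,2′-thiodiethanol (TDE), which brings cleared tissue back to approximately its initial size. Wait until repeated volume and rate measurements level off.
3. Scan before staining, and check that both tissue volumes are close to their starting values. Include a tube of medium in this and all future sessions. For the old scans, use the surrounding PBS if you had no tube.
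4. Work out C = R(white) − R(grey) at all three stages, separately for R1 and R2*.
5. Publish the loss, 1 − C(after)/C(baseline), for both cleared states. The PBS value matches the buffer, while the TDE value matches the volume.

You can also subtract the medium's rate from each tissue's rate, multiply by that tissue's volume relative to baseline, and recompute C. This correction has not been validated, but convergence of the two cleared states would favour dilution. A mismatch would point to solvent effects or an inadequate model.

Avoid calling either result a true lipid fraction. TDE contributes protons and shifts relaxation rates, so look at the reference tube and echo decay curves. Have adjacent tissue checked for iron depletion, especially for R2*, and for residual lipid in the slow-clearing white matter.

You may see part of the contrast return. That expectation rests on sparse, qualitative evidence from old human brain, so let your own scans establish it for pigs.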